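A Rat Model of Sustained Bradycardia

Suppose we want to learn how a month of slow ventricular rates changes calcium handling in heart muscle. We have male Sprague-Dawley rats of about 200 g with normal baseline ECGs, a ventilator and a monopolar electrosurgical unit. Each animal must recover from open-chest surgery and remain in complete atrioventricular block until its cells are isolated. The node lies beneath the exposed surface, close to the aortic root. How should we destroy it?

Coagulate from the surface, because heat reaches the node without a puncture. An embedded, energized needle tends to stick, causing fatal tears on withdrawal. Rest a polished, rounded 0.8 mm tip between the aortic root and its neighboring fat pad, clear of the aorta, and apply 20 W for 5 seconds in coagulation mode. Width is critical, since a 2 mm tip usually touches the aorta and kills the rat. Results differ among laboratories, so first check survival and four-week block in a pilot, counting every operated animal.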